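When someone in a memory test calls a lookalike picture "new", have they spotted the change? Perhaps, but they say the same when the original never comes to mind. Score that answer as success, and forgettable pictures seem well discriminated. Any score with two routes to a high value can flatter a group that takes the wrong one.

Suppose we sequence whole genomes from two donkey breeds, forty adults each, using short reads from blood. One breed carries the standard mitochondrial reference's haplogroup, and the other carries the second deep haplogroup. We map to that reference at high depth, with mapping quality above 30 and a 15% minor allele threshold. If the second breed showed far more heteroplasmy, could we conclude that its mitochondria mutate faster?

A mixed site, like the answer "new", can arise in more than one way. The animal may carry two mitochondrial variants, or its reads may fit the reference badly. Mapping across deep lineages inflates the count, and our filters don't prevent it. One untested explanation is that real reads drop out, leaving nuclear copies more prominent. So the second breed should score higher without mutating any faster.

The psychologist can add a "similar" button, but we have to redo the alignment. Take a complete reference near the root of each haplogroup, map all eighty animals to each with identical settings, and see whether each breed fares worse on the other's. Then count, filter and compare using every donkey's own-lineage alignment. If the gap vanishes, report it as a likely artifact, without claiming that true heteroplasmy is equal.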